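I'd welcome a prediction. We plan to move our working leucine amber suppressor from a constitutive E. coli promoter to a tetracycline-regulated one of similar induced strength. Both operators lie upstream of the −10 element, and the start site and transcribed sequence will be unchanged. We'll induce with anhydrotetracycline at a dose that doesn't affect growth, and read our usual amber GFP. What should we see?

People often ask about inducer toxicity, but your dose takes care of that.

What I check in any promoter swap is whether regulatory sequence ends up in the RNA, since the host may be unable to trim it away. A transcribed operator ahead of a suppressor can leave it inactive, RNase P notwithstanding. The cause is unsettled, but a hammerhead ribozyme cutting at the tRNA's exact 5′ boundary repairs it.

Your operators are never transcribed, so the cell receives the same precursor that it already handles successfully. Expect induced fluorescence approaching your constitutive level, and less without inducer, by a margin that depends on promoter leak. Make the swap as planned, with no ribozyme.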